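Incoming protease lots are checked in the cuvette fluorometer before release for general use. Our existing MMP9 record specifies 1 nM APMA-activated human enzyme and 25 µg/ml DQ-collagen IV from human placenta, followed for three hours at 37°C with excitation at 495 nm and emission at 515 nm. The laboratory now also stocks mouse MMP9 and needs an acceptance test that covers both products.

The collagen's human origin matters here. At 1 nM, expect human MMP9 to raise its fluorescence and active mouse MMP9 to track the blank. Copying the existing test could therefore reject good mouse lots.

1. Log the species of enzyme and substrate, because each pairing needs its own validation.
2. Activate full-length enzyme with APMA overnight at 37°C, because the proenzyme is latent.
3. Base acceptance on 25 µg/ml DQ-gelatin read for 30 minutes, because both enzymes cleave it. Begin at 0.25 nM human or 1 nM mouse enzyme. These starting points do not imply an activity ratio.
4. Run a no-enzyme cuvette and several dilutions. Report (sample slope − blank slope) / enzyme concentration where rate scales with concentration, so that lots are comparable.
5. Investigate activation or quality if a lot fails on gelatin, since substrate choice cannot explain that failure.
6. Run the first gelatin-active mouse lot beside human enzyme on one collagen lot. The mouse negative rests on a single report with no detection limit and needs local confirmation.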